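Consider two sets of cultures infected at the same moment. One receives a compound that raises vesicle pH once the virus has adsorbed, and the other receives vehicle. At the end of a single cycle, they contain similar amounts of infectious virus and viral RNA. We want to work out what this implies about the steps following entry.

Final yield is the sum of net production over the cycle. Let u(t) be the untreated production rate, and let the drug, added at time s, multiply it by f(t, t − s). This factor may depend on both infection stage and exposure length. Then:

Y(s) = amount present at s + integral from s to harvest of u(t) × f(t, t − s) dt.

For a stage at time T, treatment from zero involves only f(T, T). The response to fresh drug is f(T, 0), which could be far smaller if cells compensate over time or abrupt pH changes cause damage. Neither mechanism is proven, but a normal Y(0) is clearly compatible with a very low Y(T).

It follows that we must vary s. Measure when exponential growth occurs, then set s to zero and to closely spaced values before, during and beyond it. Hold dose and harvest time constant, and evaluate log10[Y(s)/matched control] for titer and RNA. Dispensability requires values near zero for every s, with neutralization verified.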